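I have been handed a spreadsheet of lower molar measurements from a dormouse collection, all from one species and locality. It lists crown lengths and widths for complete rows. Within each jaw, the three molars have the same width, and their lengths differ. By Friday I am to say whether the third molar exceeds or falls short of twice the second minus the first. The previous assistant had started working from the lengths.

Could area give me the opposite answer? That can happen when width changes from tooth to tooth, since every area ratio is a length ratio times a width ratio. I would then need both analyses, each with its own stated direction.

But these widths are constant within a jaw, so they cancel, and length times width would return exactly the same ratios. I will carry on with lengths, calculate D = (M3 − 2M2 + M1)/M1 per animal, and bootstrap a 95% interval for the mean. An interval above zero means larger than predicted, and one below means smaller.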